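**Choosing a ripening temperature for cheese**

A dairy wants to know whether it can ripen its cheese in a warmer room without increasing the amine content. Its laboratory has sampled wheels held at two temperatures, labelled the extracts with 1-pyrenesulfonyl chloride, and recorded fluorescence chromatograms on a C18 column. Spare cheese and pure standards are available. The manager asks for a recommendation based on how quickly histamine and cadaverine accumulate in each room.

Accumulation rates are meaningful only if each area is assigned to the right amine. With this reagent, cadaverine and other linear polyamines each produce a single peak. Histamine can produce three, apparently isomers, which all carry two labels and show excimer fluorescence. Two emerge early and look like contaminants. The third comes several minutes later, on the heels of cadaverine. If these neighbours merge, rising histamine can appear as rising cadaverine. Following just one histamine peak also distorts the trend if its fraction of the total shifts.

Begin by preparing a separate standard of each amine and a reagent blank. Use a few hundredfold excess of reagent for 15 minutes at 60 °C and about pH 9.6, staying below pH 10, and stop the reaction with proline. Set excitation to 350 nm and emission near 486 nm.

Next, examine each trace from end to end. This is the decisive step, particularly as the splitting has been little studied and may differ between systems. A true histamine peak is missing from the blank, grows with concentration and has excimer emission. Mass spectrometry, if available, distinguishes the doubly labelled ion near m/z 640 from a singly labelled one near 376.

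Alter the gradient until cadaverine and its histamine neighbour reach a resolution of at least 1.5, and rerun any samples in which they overlapped. Add together every verified histamine area, treating standards and cheeses identically.

Then compare the calibration slope in spiked cheese with that in pure solution. Food matrices can lower the response severalfold, and an internal standard cannot be assumed to compensate. Where slopes disagree, add known amounts before extraction, plot total area against added concentration, and divide the intercept by the slope. Test recovery with independent spikes, since it may remain incomplete.

Finally, plot these concentrations against ripening time and compare the two rooms, allowing for variation between wheels.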